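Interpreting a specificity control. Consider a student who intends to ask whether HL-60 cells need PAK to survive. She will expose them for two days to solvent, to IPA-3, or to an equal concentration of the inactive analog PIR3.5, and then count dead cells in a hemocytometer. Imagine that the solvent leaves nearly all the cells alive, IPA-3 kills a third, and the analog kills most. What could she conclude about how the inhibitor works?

She should set the analog aside and leave the mechanism open. Although mild in most leukemia lines, PIR3.5 at 20 μM for 48 hours can, for unknown reasons, kill some 90% of HL-60 cells, about three times the share killed by IPA-3. The compounds need not have the same side effects, so this death cannot be subtracted and does not show that IPA-3 acts off-target. The analog is usable only where it stays near solvent. Her next steps are to check a second lot, then try an unrelated PAK inhibitor and genetic depletion.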